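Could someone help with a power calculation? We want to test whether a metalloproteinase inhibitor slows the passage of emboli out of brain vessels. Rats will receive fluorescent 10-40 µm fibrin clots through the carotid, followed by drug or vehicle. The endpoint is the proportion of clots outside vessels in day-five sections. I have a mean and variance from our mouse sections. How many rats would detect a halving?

Change the endpoint before calculating anything, because your proportion may have no denominator. Rats can lose all detectable clots of this size, inside and outside vessels, within a day. Zero out of zero is undefined, and extra animals cannot fix that. Your mouse estimates describe clots that last much longer.

For a five-day test of passage through the wall, use 15-25 µm polystyrene beads. Expect most to be intravascular at day three and roughly half to be leaving or outside by a week, so consider day seven. Estimate the between-rat variance in a vehicle pilot and base the calculation on that. Your conclusion will concern non-degradable particles.

If fibrin is essential, first measure how long yours lasts, since the rat evidence is limited. Add a small, fixed dose of contrasting beads and try collection at 0, 1, 3, 6 and 24 hours. Drop animals with few beads, then divide each clot-to-bead ratio by the time-zero ratio to estimate survival. Power the drug comparison at an hour when enough clots remain, provided any are crossing by then.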